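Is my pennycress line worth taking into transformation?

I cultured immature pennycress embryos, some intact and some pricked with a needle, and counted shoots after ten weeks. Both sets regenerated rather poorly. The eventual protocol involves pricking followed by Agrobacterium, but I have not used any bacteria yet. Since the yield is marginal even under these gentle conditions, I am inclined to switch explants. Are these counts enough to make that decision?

Best answer: Not yet, because you are treating the clean cultures as a ceiling. In immature camelina embryos, inoculation after pricking can more than double shoot formation over pricking alone, while inoculation of intact embryos makes little difference. Support for this is still thin, and pennycress may well lose yield instead, so measure the combination yourself.

Set up untreated, inoculated-only, pricked-only, and pricked-and-inoculated groups together, with at least three dishes of 20 embryos each. Prick immediately before inoculating. Add a pricked group taken through the same procedure without bacteria to reveal any effect of the medium and handling. If embryos are scarce, fill the pricked-and-inoculated dishes first.

Give every group the same Timentin treatment after co-cultivation, and omit the selective agent, which would mask regeneration capacity. Calculate adventitious shoots per starting embryo for each dish, then ask whether inoculation adds more in pricked embryos than in intact ones.

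Keep or reject the explant on the combined treatment's yield. How many transgenic plants it gives under selection needs a separate measurement.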